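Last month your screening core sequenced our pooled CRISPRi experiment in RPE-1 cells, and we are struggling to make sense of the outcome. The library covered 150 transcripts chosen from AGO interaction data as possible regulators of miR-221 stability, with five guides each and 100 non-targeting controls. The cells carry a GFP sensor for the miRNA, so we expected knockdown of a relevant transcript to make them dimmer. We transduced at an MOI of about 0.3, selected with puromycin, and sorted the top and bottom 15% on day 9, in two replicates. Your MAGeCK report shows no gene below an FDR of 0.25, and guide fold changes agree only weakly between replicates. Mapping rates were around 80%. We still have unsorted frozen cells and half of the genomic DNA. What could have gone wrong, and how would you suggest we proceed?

Weak replicate agreement most likely reflects too few cells or genomes sampled, although a screen without real hits looks similar. We would check in this order:

1. Look for a bottleneck. Your 850 guides need about 425,000 cells at every step, including each sorted bin, and 3 µg of DNA per sample in PCR. Widely scattered non-targeting controls suggest undersampling. If only PCR input was low, reamplify the remaining DNA. Otherwise, check guide representation in the frozen cells and sort more.
2. Test the sensor with a miR-221 mimic and inhibitor, since already saturated repression would hide further dimming.
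3. Confirm knockdown with a few individual guides, as dCas9-KRAB can become silenced.

If everything passes, knock down ZSWIM8 and measure miR-221. A rise justifies a broader library, while no change argues against rescreening. For that library, rank sites with conserved seed and 3′ pairing by the miRNA's 3′ binding energy, since read counts can bury decay triggers. This may not hold everywhere, so check that known triggers rank highly.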